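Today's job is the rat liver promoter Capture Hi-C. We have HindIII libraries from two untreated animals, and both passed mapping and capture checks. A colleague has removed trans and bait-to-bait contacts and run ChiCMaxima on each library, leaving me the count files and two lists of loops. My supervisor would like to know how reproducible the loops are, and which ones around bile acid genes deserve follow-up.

Ordinarily I would intersect the lists on bait and other-end fragment, but that misses loops whose summits have shifted through sparse sampling. Even good libraries may share under a tenth of their ChiCMaxima calls exactly. GOTHiC might approach half, yet its calls can overlap active chromatin less often, so switching for that number alone makes no sense.

What I need is the gap between each call and the closest call for that promoter in the other rat. I'll plot those gaps and pick a cutoff, beginning with 20 kb, or about five fragments. Calls with a partner inside it go on the final list. I'll give both exact and tolerant agreement, dividing by each rat's total calls.

A rise to a third or more would be plausible, but that guide rests on thin evidence, and labs differ. To check it here, I'll superimpose quantile-normalized, smoothed profiles and compare CTCF, H3K27ac and H3K4me1 enrichment with and without the tolerance.

I must also tell my supervisor that each retained loop marks a neighborhood, since 20 kb cannot single out an enhancer.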